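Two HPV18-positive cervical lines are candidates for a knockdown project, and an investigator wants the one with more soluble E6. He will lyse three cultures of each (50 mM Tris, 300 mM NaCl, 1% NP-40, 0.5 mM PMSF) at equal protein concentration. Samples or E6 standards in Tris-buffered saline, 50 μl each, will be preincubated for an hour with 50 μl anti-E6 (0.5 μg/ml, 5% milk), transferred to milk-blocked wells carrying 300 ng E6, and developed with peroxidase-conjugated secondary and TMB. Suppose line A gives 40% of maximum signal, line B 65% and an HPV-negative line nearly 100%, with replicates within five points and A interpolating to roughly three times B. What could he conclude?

The colour here reports how much antibody remains free to bind the coated E6, so a lower signal means more competitor, or else something that hinders binding. My first thought is that the lysates bring NP-40, extra salt and cellular protein that the standards lack. Could those suppress the signal without any E6?

If so, I would see suppression with the HPV-negative lysate, which has the same buffer and protein concentration. It gives nearly 100%, while the effect would need to remove 35 and 60 points to explain these readings. General interference, stripping of the coat and cross-reaction with a common cell protein therefore look small. A cross-reacting protein peculiar to line A is possible, but nothing points to one.

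That control is less informative about whether detergent changes how well dissolved E6 competes. Native E6 also associates with partners such as E6AP and may expose its epitope differently from the standard. These effects could shift the interpolated concentrations. To reverse the ranking, however, they would have to differ roughly threefold between two lines carrying the same HPV type and extracted identically, which seems unlikely. Both readings lie in the useful middle of a competition curve, and their 25-point separation is well beyond the replicate spread.

I think he can conclude that line A has more soluble, immunoreactive E6 per unit of lysate protein, by roughly threefold, and choose A for the knockdown. If he later needs absolute concentrations or a firmer ratio, he can prepare the standards in HPV-negative lysate and check that sample dilutions run parallel, but the choice of line does not need to wait for that.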